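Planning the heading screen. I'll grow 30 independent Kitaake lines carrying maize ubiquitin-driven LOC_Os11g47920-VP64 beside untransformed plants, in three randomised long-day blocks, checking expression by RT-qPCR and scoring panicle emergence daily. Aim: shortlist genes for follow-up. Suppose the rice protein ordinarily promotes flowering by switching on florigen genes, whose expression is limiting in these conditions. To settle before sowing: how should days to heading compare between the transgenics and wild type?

I'll trace the effect from the transgene to the day I see a panicle. The maize ubiquitin promoter is strongly active in rice leaves, where Hd3a and RFT1 are transcribed, so the fusion should be made in the right place. Some insertions will be silenced or truncated, and some seedlings may have lost the transgene by segregation. Those plants would head with the wild type and dilute the effect, but among 30 independent lines I expect plenty of expressers, which RT-qPCR will identify.

Next, the transcript must become a working nuclear protein. Could VP64 reverse or spoil its action? Attaching an activation domain can invert the effect of a repressor, but this protein already switches florigen genes on, so VP64 pushes in the same direction. The fusion could fold poorly or sequester coactivators, which RT-qPCR wouldn't reveal. However, that would have to cripple activation across most expression levels to change the overall result, and nothing here suggests it.

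The extra florigen then travels through the phloem to the shoot apex, where it triggers the floral transition. Kitaake already flowers early and responds weakly to day length, so I wonder whether any room remains for acceleration. Since florigen is limiting in these conditions, there should be some. Panicle development and emergence still take roughly a month after the transition, which limits the size of the advance without changing its direction.

I therefore expect expressing transgenics to head earlier, with fewer days to heading than wild type. My rough guess is several days to a week or two, varying among lines, with non-expressers close to wild type. Daily scoring should resolve that, so I can sow as planned and shortlist the gene if earliness recurs across independent expressing lines.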